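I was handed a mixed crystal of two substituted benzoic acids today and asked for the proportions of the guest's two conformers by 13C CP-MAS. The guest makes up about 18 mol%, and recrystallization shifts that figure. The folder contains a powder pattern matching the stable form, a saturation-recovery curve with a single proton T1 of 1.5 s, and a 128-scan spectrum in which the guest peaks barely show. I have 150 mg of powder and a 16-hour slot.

Weak guest peaks in a solid I cannot recrystallize make me think of dry ball-milling with a little anhydrous copper(II) chloride. That is useful when the proton T1 runs to hundreds or thousands of seconds, so that a whole night yields only dozens of scans. Here T1 is 1.5 s, already about where I would hope doping would take it. Milling would risk the structure for almost no gain. The trial spectrum is noisy because it has so few scans, and ordinary averaging is the right response.

First, I will pack the powder as received. I will check the magic angle, cross-polarization match, decoupling and shift reference on the usual standards, and choose a spinning rate that keeps host sidebands away from the guest peaks.

Second, I will set the recycle delay to 1.3 × 1.5 s, or about 2 s, after confirming that this respects the probe's duty-cycle limit.

Third, I will choose a contact time using the strong host signals. I want to compare the same carbon in both conformers, so that their cross-polarization efficiencies are likely to be similar.

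Fourth, I will acquire for about 15 hours, which allows roughly 27,000 scans. Signal-to-noise grows with the square root of the scan count, so I expect around fourteen times that of the trial. Saving the data in blocks will let me spot any drift before summing them.

Fifth, I will fit the two guest lines, inspect the residuals and divide each area by their sum. Varying the baseline and linewidth constraints will show how firmly the data fix those fractions.

Finally, I will report the proportions with their uncertainty, and compare them with crystallographic occupancies if a suitable crystal is available. The powder can then go back to its owner untreated.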